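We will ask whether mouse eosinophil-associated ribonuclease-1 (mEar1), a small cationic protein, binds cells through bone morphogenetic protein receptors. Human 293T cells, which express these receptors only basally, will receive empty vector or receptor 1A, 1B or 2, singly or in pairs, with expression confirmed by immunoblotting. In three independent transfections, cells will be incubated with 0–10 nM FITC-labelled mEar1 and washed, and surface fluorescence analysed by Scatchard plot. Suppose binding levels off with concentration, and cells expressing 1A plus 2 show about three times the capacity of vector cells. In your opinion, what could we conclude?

Scatchard analysis was developed for small ligands binding reversibly to defined sites on soluble proteins. It assumes equilibrium, a known free concentration and little binding elsewhere. A cationic ribonuclease on washed cells meets these conditions imperfectly, since it can stick to heparan sulphate, and FITC may add some stickiness of its own.

Could that explain the result? Vector cells receive the same labelled protein, transfection and washes, so they already measure this background. Even if all their signal were nonspecific, receptor expression would have to triple the sticky surface to mimic the finding. BMP signalling could alter proteoglycans somewhat, but tripling them during a short transfection is unlikely. Levelling off below 10 nM also favours a limited set of high-affinity sites, since weak electrostatic or dye-mediated sticking should still be rising.

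Dissociation during washing and depletion of free ligand could distort the fitted constants. These effects make the affinity an apparent value, but are unlikely to create a threefold difference in plateau between otherwise matched cells.

The reasonable conclusion is that expressing receptors 1A and 2 adds saturable, high-affinity binding sites for mEar1, with an apparent dissociation constant of roughly a few nanomolar or less. This supports binding through these receptors. The single transfections will show whether both are needed, while the vector signal cannot be assigned wholly to basal receptors. Competition with unlabelled mEar1 would confirm that the native protein uses the same sites, and a claim of direct contact would need crosslinking or purified receptor ectodomains.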